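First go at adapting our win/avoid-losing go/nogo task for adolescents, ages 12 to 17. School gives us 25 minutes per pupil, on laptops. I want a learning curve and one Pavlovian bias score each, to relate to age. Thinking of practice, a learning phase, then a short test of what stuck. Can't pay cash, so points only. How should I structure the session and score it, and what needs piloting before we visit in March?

I'd use the four standard cues in one continuous learning phase and keep the test very short. Allow five minutes for settling in, instructions and practice, 13 for learning and two for the test, leaving five spare.

Practise with separate images and check that pupils understand that withholding can be correct and feedback sometimes misleads. Then run 160 trials, 40 per cue, in four blocks with brief breaks. Aim for about four seconds per trial, with a 1,500 ms cue during which they respond, a short gap, 1,000 ms of feedback and a variable interval. Use 80% valid feedback and randomise image assignments. Points generally work well with a simple game story and totals between blocks.

For the test, show each cue six times without feedback, telling pupils that points still count. Treat this as secondary, and drop it first if time runs short. Removing feedback can reduce pressing mainly for loss cues, raising measured bias even when overall accuracy holds up. That may not apply to a final test in adolescents, so compare each cue with the last learning block.

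Plot the proportion of go responses per cue in bins of ten presentations. Score bias from learning trials only, as mean accuracy on go-to-win and nogo-to-avoid minus mean accuracy on the other two, which cancels a general tendency to press unless a cue is near ceiling. For the age question, use a logistic mixed model of pressing with valence, required action, cue repetition and their interactions with continuous age, plus random slopes by pupil. Valence by age is your key term, while the action terms capture learning. A reinforcement learning model can follow if you want to examine mechanism.

Pilot by January with eight to ten adolescents, weighted towards the youngest, so there is time for a second round. Check that the slowest finish within 25 minutes, go-to-win is clearly learned, late presses are rare and the oldest aren't at ceiling everywhere. If the youngest struggle, simplify the instructions first, then try 90% valid feedback for everyone. Check split-half reliability in the full sample, since difference scores can be noisy.

Finally, test offline saving on the actual laptops, mute the sound and avoid testing each year group at a different time of day.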